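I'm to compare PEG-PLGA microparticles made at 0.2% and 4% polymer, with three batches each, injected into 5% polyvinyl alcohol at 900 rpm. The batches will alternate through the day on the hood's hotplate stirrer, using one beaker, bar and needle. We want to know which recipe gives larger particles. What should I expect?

I'll be judging a difference against replicate scatter, which is blind to anything the replicates share. A trapped bead can keep pulling one way until it is tumbled, probably because only one patch of its motors reaches the track. My equivalent would be the stirrer, since different models at matching rpm can put diameters about a third apart despite consistent batches.

To masquerade as a polymer effect, though, the stirrer would have to differ between recipes. All six batches use the same one, so there is no such difference. I expect the 4% particles to be clearly larger, since the solution is more viscous and each droplet holds more polymer. I'll run it as written and compare the batch means.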